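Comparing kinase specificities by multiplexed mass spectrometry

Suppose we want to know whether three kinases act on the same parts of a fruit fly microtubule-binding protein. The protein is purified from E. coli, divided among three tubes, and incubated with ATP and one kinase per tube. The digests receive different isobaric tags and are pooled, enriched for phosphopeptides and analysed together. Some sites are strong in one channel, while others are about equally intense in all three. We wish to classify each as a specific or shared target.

Equal intensity suggests a shared target, but it is also what we would see if none of the kinases touched the site. E. coli can phosphorylate a eukaryotic protein on serine, threonine and tyrosine, even when that protein has no kinase domain. This phosphate enters every tube. The design therefore needs channels that measure the starting material.

1. Reserve one batch for the whole comparison. Another preparation may carry different amounts of phosphate and cannot serve as its baseline.

2. Blot the untreated protein and analyse it by mass spectrometry, allowing phosphorylation on all three residues. Check each band, including faster ones. Little is known about how often this background occurs, and if none appears, ordinary controls suffice.

3. Do not assume that phosphatase resets the protein to zero, since real phosphate can resist treatment. If you use it, measure what remains, and remove or inhibit the enzyme before adding kinase.

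4. Repeat the reactions, placing untreated, no-kinase, no-ATP and inactive-kinase samples in the same tagged set. Save some of the pool before enrichment, and estimate the substrate amount in each channel from peptides that are not subject to phosphorylation.

5. For each phosphopeptide and kinase, calculate:

   Increase = (reporter intensity / substrate amount) with kinase − (reporter intensity / substrate amount) without kinase.

6. Assign a site only if it reproducibly appears or increases, and the change requires ATP and active kinase. Call it shared only if it passes for more than one kinase. A site present at the start can still qualify by increasing.

7. Mutate the assigned sites and check that new incorporation falls. Gamma-labelled radioactive ATP is best because existing phosphate stays invisible. Include no-substrate, no-kinase and inactive-kinase reactions.

Report regions without peptide coverage as unknown. List unchanged starting sites separately, because phosphorylation in bacteria does not show that the fly uses them.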